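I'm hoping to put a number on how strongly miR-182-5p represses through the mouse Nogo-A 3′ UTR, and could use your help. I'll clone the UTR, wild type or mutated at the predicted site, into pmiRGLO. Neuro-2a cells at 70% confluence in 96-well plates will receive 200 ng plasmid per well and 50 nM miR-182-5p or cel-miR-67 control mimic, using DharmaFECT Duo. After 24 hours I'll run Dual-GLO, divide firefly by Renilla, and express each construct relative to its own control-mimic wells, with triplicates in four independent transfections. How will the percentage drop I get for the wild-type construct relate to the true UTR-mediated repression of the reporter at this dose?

Consider what a transfected cell experiences. Plasmid and mimic arrive together, and the mimic starts loading into Argonaute within hours, while the plasmid must still reach the nucleus and be transcribed. Firefly made before repression begins would dilute your measured drop, but it would need to be a sizeable share of the enzyme present at 24 hours. Most reporter is made later, and firefly turns over within hours, so this bias should be small. Loaded mimic persists for days, and Dual-GLO lyses the cells directly, leaving no opportunity for recovery.

The cell also experiences repression of miR-182-5p's endogenous targets, and the mimic could conceivably affect either luciferase or its promoter independently of your insert. General changes in cell number, uptake or translation largely cancel because both enzymes come from one plasmid, while the control mimic matches the lipid and RNA burden. What remains would have to affect firefly and Renilla unequally. Coding-region seed matches are usually weak, and I see no particular reason to expect a promoter effect comparable to that of a functional UTR site. Your mutant shares the backbone and would reveal a sizeable one.

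Finally, abundant reporter transcripts might exceed the available silencing capacity, but 50 nM is a generous mimic dose, so I would not expect this to dominate.

Your wild-type percentage drop should therefore be a good estimate of UTR-mediated reporter repression at this dose and time, with no large systematic error in either direction. Calculate it as 100 × (1 − the miR-182-5p ratio divided by the control-mimic ratio). I expect the mutant to remain near its own control, assigning the effect to the predicted site. If it shifts, dividing the wild-type fraction remaining by the mutant fraction remaining isolates that site's contribution. The number describes this reporter and need not equal repression of endogenous Nogo-A.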